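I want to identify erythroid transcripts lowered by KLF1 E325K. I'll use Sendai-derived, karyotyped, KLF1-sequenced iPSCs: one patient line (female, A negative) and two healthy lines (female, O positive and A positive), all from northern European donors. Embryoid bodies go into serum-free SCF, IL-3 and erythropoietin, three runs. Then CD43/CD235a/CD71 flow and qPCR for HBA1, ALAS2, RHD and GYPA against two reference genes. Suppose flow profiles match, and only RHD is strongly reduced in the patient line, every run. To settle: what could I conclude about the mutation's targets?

Your RHD assay reports how much matching transcript is present, which depends first on whether the cells have the gene. Your patient is RhD negative and both controls are RhD positive. In northern Europeans, RhD negativity nearly always results from homozygous deletion of RHD, so the patient line very probably has no RHD to transcribe. Neither karyotyping nor KLF1 sequencing would reveal that deletion.

If E325K did nothing at all to these transcripts, you would therefore see matching flow profiles, normal HBA1, ALAS2 and GYPA, and very low or absent RHD in every run. That is exactly your supposed result. A residual signal would not establish that the gene is present, because RHCE is very similar and can cross-amplify. KLF1 can influence blood group gene expression, which makes the result tempting, but the deletion is sufficient to explain all of it.

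I also considered broader background or clonal differences, since you have one patient line and no isogenic control. These can alter differentiation considerably, but poor differentiation should disturb the flow profiles and several erythroid transcripts together. It is a weak explanation for a large drop in RHD alone.

You could not conclude that RHD is a target of the mutation, and the likeliest reading is that you have detected the donor's blood group. The other three genes would show no clear reduction at this stage in these cultures, leaving you with no identified target. Before differentiating, run an RHD-specific genomic PCR or copy number assay on all three lines. If the deletion is confirmed, drop RHD from this comparison. To test its regulation, introduce heterozygous E325K into one of your RhD-positive lines and compare it with its parent using primers that exclude RHCE. Correcting KLF1 in the patient line would help with other targets, but could not restore a missing gene.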